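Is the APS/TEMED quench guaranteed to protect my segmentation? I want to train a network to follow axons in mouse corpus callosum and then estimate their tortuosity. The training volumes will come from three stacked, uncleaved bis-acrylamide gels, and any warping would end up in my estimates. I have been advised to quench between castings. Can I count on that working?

It is not a guarantee, but do it. Quenching improves expansion fidelity in mouse brain. The support is what people see at the bench, so there is no figure for how much your tortuosity estimates will gain. Plain rinsing leaves bound vinyl groups that can react during the next casting. Give the expanded first gel 2.5 hours at 37 °C in water with 0.2% APS and 0.2% TEMED. Wash it in warm water for 30 minutes, then at room temperature. Repeat on the stabilizing gel, and prepare all your training volumes that way.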